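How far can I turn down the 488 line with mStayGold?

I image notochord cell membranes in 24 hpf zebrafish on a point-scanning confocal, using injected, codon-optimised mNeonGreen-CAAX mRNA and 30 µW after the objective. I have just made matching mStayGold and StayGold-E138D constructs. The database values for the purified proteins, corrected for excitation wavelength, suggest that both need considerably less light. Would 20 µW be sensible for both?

People usually scale power by extinction coefficient, quantum yield and excitation efficiency, but that assumes embryos accumulate equal amounts of each fluorescent protein. For StayGold monomers it can overstate signal about 1.5- to 3-fold, and a safety margin may still leave you with half the light you need.

Stay at 30 µW for mStayGold, which is about level with mNeonGreen in your kind of sample. Try 60 µW for E138D, which is about half as bright. If you add mBaoJin, expect an increase too. You are switching for slower bleaching, and E138D should outlast mNeonGreen even at double power. For long movies, pick mStayGold.

These figures come from a single setup, so test yours. Inject 40 pg of each mRNA with 40 pg of mScarlet3-CAAX mRNA into one-cell embryos. Take three fields from about 20 embryos per construct at fixed settings, subtract laser-off backgrounds, and compute each embryo's mean green/red ratio. Below saturation, power = 30 µW × (mean mNeonGreen ratio / mean candidate ratio). Finally, confirm that your normal raw signal is back.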